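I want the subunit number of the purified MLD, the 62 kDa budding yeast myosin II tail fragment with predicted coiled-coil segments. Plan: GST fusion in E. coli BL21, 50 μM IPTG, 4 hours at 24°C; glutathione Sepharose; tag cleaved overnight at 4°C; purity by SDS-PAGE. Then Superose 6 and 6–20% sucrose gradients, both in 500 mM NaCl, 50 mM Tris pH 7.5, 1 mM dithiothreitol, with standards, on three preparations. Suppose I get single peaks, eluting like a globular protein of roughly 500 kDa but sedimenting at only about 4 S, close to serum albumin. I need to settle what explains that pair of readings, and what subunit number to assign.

I have two readings that depend on shape in opposite ways. Gel filtration reports Stokes radius, so an extended molecule looks too heavy, while sedimentation reports mass divided by friction, so the same molecule looks too light. Combining them removes the shape assumption. A globular 500 kDa protein has a radius of roughly 6.5–7 nm, and the Siegel–Monty relation gives mass in daltons as about 4,200 times S times the radius in nanometres. At 4 S, I get roughly 110–120 kDa, close to the 124 kDa of two chains.

Could a largely unfolded monomer fool me? It could elute early, but a 62 kDa chain with that radius would sediment at only about 2.2 S. My measurements would have to be wrong by nearly twofold, far more than I expect with standards run in the same buffer. A large complex falling apart in the gradient also seems unlikely, since both methods use the same salt, both involve dilution, and neither shows a second species.

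I also wonder whether bacterial expression could produce an artificial assembly. Myosin coiled coils generally pair through their own sequence without eukaryotic modifications, and gentle induction favours proper folding. Misfolded material would tend to give void-volume aggregates or broad, fast-sedimenting peaks. GST itself dimerises, but it has been cleaved, and enough uncleaved fusion to account for the main peak would be obvious near 88 kDa on the gel.

I would therefore assign two subunits and explain the readings as an elongated homodimer, with a frictional ratio of roughly 2, consistent with the predicted coiled coil. The 500 kDa figure reflects its shape. I would calculate the final mass from the measured Stokes radius and S value, and report it as the state of the purified fragment in 500 mM NaCl.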